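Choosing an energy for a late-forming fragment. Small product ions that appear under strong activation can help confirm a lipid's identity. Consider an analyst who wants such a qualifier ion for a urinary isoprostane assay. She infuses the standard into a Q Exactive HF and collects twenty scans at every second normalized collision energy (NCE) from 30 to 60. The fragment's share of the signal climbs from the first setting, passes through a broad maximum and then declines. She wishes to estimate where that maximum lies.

The lowest setting here is NCE 30, and the signal is already changing there. This matters because lipid mediator spectra on the Q Exactive HF often hardly vary below about NCE 18. An experiment reaching into that region should spend just one point inside it, concentrate its effort immediately above it, and make no predictions beneath its edge. The present series lies well clear of the region, so all sixteen energies are informative and ordinary fitting is appropriate.

Extract the fragment within 5 ppm and divide by the total intensity of the same scan. Then fit all the points by least squares to a peaked function such as

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

Here E is NCE, s scales the height, δ shifts the curve, and μ and σ govern position and width. Keep σ and E+δ positive, and try a grid of starting values. Provided the residuals show no trend, take the maximum at E = exp(μ − σ²) − δ. Measurements bracket this value on both sides, so additional low-energy scans are unnecessary.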